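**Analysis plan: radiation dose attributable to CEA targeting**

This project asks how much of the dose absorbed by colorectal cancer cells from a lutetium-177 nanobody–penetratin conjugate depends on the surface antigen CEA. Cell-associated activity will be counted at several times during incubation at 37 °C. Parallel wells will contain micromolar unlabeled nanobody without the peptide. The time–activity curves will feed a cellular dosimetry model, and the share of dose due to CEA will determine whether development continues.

**Rationale.** Any activity wrongly assigned to CEA will pass into the dose estimate. Unlabeled nanobody can suppress some binding of a penetratin conjugate even on antigen-negative cells, so the gap between unblocked and blocked curves may overstate targeting. Because incomplete competition acts in the opposite direction, we will treat that gap as neither a floor nor a ceiling.

**Essential comparison.** Every time point will include parental and CEA-knockout cells, each with and without blocker. Cell amount, tracer concentration, blocker concentration, duration and temperature will be matched. The blocked knockout wells are indispensable, because they reveal how much antigen-independent signal is displaceable.

**Reference tracer.** Labeled nanobody lacking penetratin will undergo all four conditions. We will require nearly complete blocking on parental cells and minimal knockout binding.

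**Counting.** A cold acid wash will separate surface and internal activity. Each will be recorded as a percentage of added activity per matched cell amount.

**Calculation.** For each compartment and time, we will use:

CEA-specific activity = (parental unblocked − parental blocked) − (knockout unblocked − knockout blocked).

Dividing by parental unblocked activity gives the specific fraction. The corrected curves will be converted to activity per cell and integrated for dosimetry, with uncertainty propagated from all four terms.

**Diagnostics.** Agreement between the two blocked values will support the calculation. A larger parental residual will suggest incomplete competition or unequal backgrounds. We will then titrate blocker on both lines and label the dose approximate. If blocking does not affect the knockout, simple subtraction will suffice. If negative cells are unavailable, we will report only the dose from blockable activity.

**Limits.** The correction has not been validated, and the sparse evidence behind it could partly reflect trace receptor on supposedly negative cells. We will therefore confirm that our knockout lacks CEA. Any replacement peptide or stereoisomer will receive the full set of controls.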